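How far can a reference stock be trusted? The wheat line 1AL6 supposedly lacks the end of a chromosome, yet retains some DNA markers from it, possibly on another chromosome. Those markers get mapped too near the centromere.

A cricket colony used as normal can harbour a deletion in the clock gene period. Affected controls resemble engineered knockouts, so editing seems to achieve little. In each case, the stock contributes something that is credited to the experiment.

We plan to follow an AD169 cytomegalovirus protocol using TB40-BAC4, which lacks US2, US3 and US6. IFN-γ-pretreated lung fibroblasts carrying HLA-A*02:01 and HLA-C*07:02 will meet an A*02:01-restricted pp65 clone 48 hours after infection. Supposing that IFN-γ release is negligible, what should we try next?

- **Trusted stock:** AD169 corresponds to the wheat line or colony.
- **Peculiarity:** Its plentiful pp65 probably masks suppression by US11, which TB40-BAC4 retains.
- **Misreading:** A sound clone gets blamed when the strain changes.

This design can give background despite pretreatment and the missing genes. Laboratories disagree, so test yours. Assay undiluted supernatants, include uninfected and peptide-loaded targets, and try an HLA-C*07:02-restricted IE-1 clone on the same infected cells. If that clone and the peptide control both work, suspect poor pp65 presentation. If both clones respond only to peptide, check infection by IE-1 staining. Then pilot timing, dose and effectors separately, including engineered T cells added at infection, which can respond.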